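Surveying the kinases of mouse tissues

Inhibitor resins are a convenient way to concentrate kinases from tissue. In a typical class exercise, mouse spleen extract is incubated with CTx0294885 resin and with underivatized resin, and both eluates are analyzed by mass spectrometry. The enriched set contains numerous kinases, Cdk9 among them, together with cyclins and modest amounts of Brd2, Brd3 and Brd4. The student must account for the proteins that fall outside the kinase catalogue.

When the three BET proteins appear together, classify them as putative direct binders, probably captured through their bromodomains, and state that indirect capture remains possible. Kinase ligands of quite different chemistry enrich this family, VI16743 clearly and CTx0294885 more weakly. Their acetyl-lysine pockets can accept inhibitors that bear no familiar acetyl-lysine mimic.

An interaction database will instead suggest that Cdk9 brought Brd4 along. However, a broad-spectrum resin collects Cdk9 whichever explanation is true. The informative proteins are Brd2 and Brd3, which lack the C-terminal motif needed to recruit Cdk9-cyclin T. Only if they were measurable in the extract yet unenriched, while Brd4 accompanied Cdk9 and cyclin T, would the partner explanation be the natural choice.

Enrichment is not proof, so test the assignment in the tissue itself. Pretreat separate aliquots with increasing concentrations of free ligand, a BET bromodomain inhibitor, or a selective Cdk9 inhibitor. The first series demonstrates specificity only. A direct binder should disappear in the second and persist in the third, whereas a passenger should decline in step with Cdk9 in the third.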